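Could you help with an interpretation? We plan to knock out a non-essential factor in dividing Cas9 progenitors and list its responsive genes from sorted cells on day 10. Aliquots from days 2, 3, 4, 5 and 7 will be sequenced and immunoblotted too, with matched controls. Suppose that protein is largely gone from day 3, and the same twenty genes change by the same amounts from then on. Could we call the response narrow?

A short list drawn up long after editing does give me pause, since recovery can trim an initially broad effect. Even sorted pools lacking a non-essential gene can lose a day 3–5 signature by about day 7. Labs differ on this, which is why a sparse late result needs checking around day 4, or day 2 for essential genes.

For that to mislead you, however, the broad response would have to fall in an unsampled interval. Your aliquots cover the period when the protein disappears, and on your supposition nothing fades afterwards. So yes, use the day 10 list as planned, and report a narrow, sustained response in this line, within your assay's sensitivity.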